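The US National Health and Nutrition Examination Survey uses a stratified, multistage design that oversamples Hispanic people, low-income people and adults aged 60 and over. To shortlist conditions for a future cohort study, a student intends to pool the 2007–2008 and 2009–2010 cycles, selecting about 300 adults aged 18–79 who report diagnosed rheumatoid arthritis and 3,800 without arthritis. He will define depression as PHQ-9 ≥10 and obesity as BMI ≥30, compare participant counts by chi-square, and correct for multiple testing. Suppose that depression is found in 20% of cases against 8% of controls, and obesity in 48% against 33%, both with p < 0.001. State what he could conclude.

Each selection step does something beyond its intended job. Oversampling improves subgroup precision, but also makes raw counts unrepresentative, while excluding all arthritis makes the controls younger. Cases will probably also be poorer and more often female. The question is whether these differences could produce gaps of 12 and 15 percentage points.

As a rough illustration, if depression affects 15% of low-income people and 5% of others, low-income shares of 45% in cases and 30% in controls would create only 1.5 points. Sex might add about one more, and older age little, since PHQ-9 depression tends to fall after middle age. For obesity, a ten-point difference between young and older adults, combined with a 35-point difference in age mix, gives about 3.5 points. Composition could therefore trim both associations, but is unlikely to erase either.

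Cluster sampling makes fieldwork practical, but also makes ordinary chi-square tests overconfident. The stated figures give statistics of roughly 50 for depression and 28 for obesity. Halving these for a plausible design effect of two still leaves both at p < 0.001 before correction for multiple testing.

The labels also capture more than intended. Self-reported rheumatoid arthritis includes some osteoarthritis, which is itself linked to obesity, and the PHQ-9 counts fatigue and poor sleep that joint pain can cause. These could contribute appreciably, but they affect what the associations should be called more than whether they deserve follow-up.

He can conclude that depressive symptoms and obesity are more common among participants reporting rheumatoid arthritis than among those without arthritis, with crude prevalence ratios of 2.5 and about 1.45, and that both belong on his shortlist. National estimates would require the strata, sampling units and halved two-year examination weights, and claims of independent association would require adjustment for age, sex, ethnicity and income. Which condition comes first is a question for the cohort, ideally with confirmed diagnoses.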